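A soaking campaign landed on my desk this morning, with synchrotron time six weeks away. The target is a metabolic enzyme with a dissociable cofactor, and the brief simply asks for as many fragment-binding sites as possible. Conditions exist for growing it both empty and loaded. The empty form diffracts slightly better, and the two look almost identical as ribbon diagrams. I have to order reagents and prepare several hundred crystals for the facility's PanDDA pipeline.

What does the analysis need from me? It needs unbound crystals to resemble each other locally, because anything unusual against their average becomes an event. Ribbon diagrams cannot tell me that. If the empty site leaves its loops loose, I could spend weeks rejecting false events in beautifully resolved maps.

So cofactor goes on the order. I will look for gaps, poor density and raised B-factors around the empty site, and use loaded crystals unless that region is clearly ordered. Even with this broad brief, I can spare one pocket whose binders would probably hit other enzymes too.

I will mix cofactor into the protein before crystallization, keeping its free concentration in the drop above 19 times Kd for better than 95% occupancy. Substrates and inhibitors stay out. If a mock soak weakens the cofactor density, the soaks get cofactor as well.

I cannot assume this cures every enzyme, so I will reserve early time for roughly 40 solvent blanks and several fragments. Repeated loop events would send me back to finish the model, and then to rethink the state.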